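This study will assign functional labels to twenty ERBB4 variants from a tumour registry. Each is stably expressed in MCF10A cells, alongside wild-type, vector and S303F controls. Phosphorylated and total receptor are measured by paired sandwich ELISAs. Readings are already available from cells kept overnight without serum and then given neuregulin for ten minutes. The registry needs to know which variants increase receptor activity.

Existing readings that match wild type will be labelled undetermined, because acute stimulation can conceal activation whatever instrument reads the lysate.

The primary analysis will use new lysates collected under growth-assay conditions: eight days without EGF, retaining 10% serum and other supplements, with or without 50 ng/mL neuregulin-1β throughout. Within each condition, we will calculate (variant phospho/total) ÷ (wild-type phospho/total). Values reproducibly above one will indicate activation, as no fold-change cutoff is established. Negatives will be interpreted only when the activating control S303F exceeds wild type, and will then be retested in IL3-deprived Ba/F3 cells.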